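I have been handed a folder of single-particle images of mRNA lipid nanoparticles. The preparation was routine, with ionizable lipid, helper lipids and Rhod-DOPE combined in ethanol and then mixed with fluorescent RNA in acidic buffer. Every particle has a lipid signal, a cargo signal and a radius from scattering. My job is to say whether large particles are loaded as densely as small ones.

What should uniform loading look like here? My first thought is that a phospholipid marks the shell, so cargo/rhodamine ought to double when radius doubles. By that standard, I would read a flat ratio as poor loading in large particles.

But this phospholipid is negatively charged, and it was present while the ionizable lipid was positive. It could have been swept inside with the RNA. I should start by expecting rhodamine to follow volume, which makes a flat ratio exactly what uniform loading predicts.

I will set the empty particles aside and fit log intensity against log scattering radius, calling the cargo slope a and the dye slope b. The ratio changes by 2^(a−b) per doubling of radius. If both slopes are near 3, I can report roughly constant loading density. I will not trust a slight fall in cargo/r³, since radius errors alone can create one.

The expectation rests on MC3 alone, with the dye's location inferred, so I will request a labelled PEG-lipid batch and check that it gives a slope near 2.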